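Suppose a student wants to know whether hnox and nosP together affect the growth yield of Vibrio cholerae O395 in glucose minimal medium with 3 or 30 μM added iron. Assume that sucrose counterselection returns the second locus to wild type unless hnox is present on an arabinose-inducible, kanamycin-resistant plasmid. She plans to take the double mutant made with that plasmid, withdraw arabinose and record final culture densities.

**1. Does her trouble with construction show that the cells need at least one of these genes?**

No. Recovering a mutant and keeping it alive are separate tests. O395 Δhnox ΔnosP made by this route lives without the plasmid and grows nearly as well as wild type, with a very modest lag in minimal medium. It grows at both of her iron concentrations. Why the direct route fails remains unexplained. Withdrawing arabinose would leave her with leftover protein, possible leaky expression and a plasmid, when she could have a true null.

**2. How should she obtain that null, and what would justify depletion instead?**

She should cure the plasmid. She passages the mutant for a few days in LB with neither kanamycin nor arabinose, beside a parent carrying the same plasmid. She then replica plates about 100 colonies of each onto agar with and without kanamycin, and picks sensitive clones from the drug-free plate. The parent shows how readily the plasmid is lost when it isn't needed.

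Depletion, with residual protein measured, would be justified if only the parent lost the plasmid, or if cured clones were very sick or relied on suppressors.

**3. What must she check, and which cultures should she finally compare?**

She should sequence genomes from before and after curing and report the full genotype. The existing mutant has a small unintended deletion in the succinate transporter gene nadC at both stages. Restoring nadC leaves growth unchanged, so the cured strain does not owe its survival to that loss. Whether the deletion arose by chance or helped during counterselection is unsettled.

For any extra mutation in her own isolate, she restores the gene, confirms its expression and measures growth. She also deletes that gene alone and measures yield. She then compares the cured double mutant, wild type and both single mutants at each iron level, with no kanamycin or arabinose.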